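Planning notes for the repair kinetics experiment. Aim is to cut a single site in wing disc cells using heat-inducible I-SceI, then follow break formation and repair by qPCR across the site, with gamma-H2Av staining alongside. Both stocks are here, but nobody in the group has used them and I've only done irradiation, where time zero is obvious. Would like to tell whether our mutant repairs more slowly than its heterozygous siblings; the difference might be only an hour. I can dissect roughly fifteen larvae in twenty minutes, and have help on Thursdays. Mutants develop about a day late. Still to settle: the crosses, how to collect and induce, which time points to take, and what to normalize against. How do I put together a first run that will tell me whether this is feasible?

I'll first test whether cutting is strong and brief enough, using heterozygotes only. I-SceI persists and recuts accurately repaired sites, so a one-hour difference may be hard to resolve.

1. I'll put the mutation into both stocks over a balancer scorable in larvae (TM6B, Tb or CyO-GFP), then intercross so that larvae carry one enzyme copy and one site.
2. I'll collect eggs for four hours at 25 °C and use wandering larvae, later starting mutant collections a day earlier to match stages.
3. On a Thursday, I'll submerge vials to the plug at 37 °C for 45 minutes, calling the end time zero and staggering shocks by vial. Cells may recover unevenly from the general transcription block at 37 °C, blurring time zero, so I'll also try 35 °C for 30 minutes, where transcription resumes sooner. That may not help in discs and could cut less, so I'll compare early gamma-H2Av uniformity and amplicon loss before choosing.
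4. I'll sample unheated larvae and 0, 1, 2, 4 and 8 hours, plus heated larvae lacking I-SceI. Each batch of fifteen gives three pools of four for freezing and three larvae for staining.
5. I'll normalize the spanning amplicon to one on the same chromosome, at least 20 kb away to escape resection. DNA digested with I-SceI and mixed with uncut DNA will establish my detection limit.

A reproducible 20 to 30% loss (only 0.3 to 0.5 cycles), followed by recovery, justifies hourly sampling with mutants. If cutting is weaker, I'll try digital or ligation-mediated PCR. If it drags on, I'll use irradiation and gamma-H2Av clearance for kinetics, and I-SceI for repair outcomes.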